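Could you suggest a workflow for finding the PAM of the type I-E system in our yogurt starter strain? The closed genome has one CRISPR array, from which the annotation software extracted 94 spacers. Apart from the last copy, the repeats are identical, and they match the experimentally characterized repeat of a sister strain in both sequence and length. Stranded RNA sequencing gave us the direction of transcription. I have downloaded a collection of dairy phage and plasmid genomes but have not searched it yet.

Search with the 94 spacers as annotated, and extend every hit to the full spacer length before you count mismatches or take flanks. Local aligners often drop mismatched ends, and a flank measured from a clipped alignment is out of register.

Spacers need correcting first when an array finder has called the repeat too short and left the remainder in every spacer. That is a risk in arrays with few repeats, where degenerate outer copies can sway the consensus. Your repeat already matches a characterized one in sequence and length, with dozens of intact copies behind it, so there is no remainder to put back.

Run the analysis in this order.

1. Write the spacers in the transcribed direction shown by your RNA data.

2. Search the dairy collection with settings suited to short queries, such as blastn-short. Discard matches within CRISPR arrays, whose flanks would simply be repeats.

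3. Extend the alignments to cover each whole spacer, then filter them. Allowing up to three mismatches is a reasonable starting point.

4. Take ten bases from each side of every surviving protospacer, reading the strand that matches the spacer.

5. Collapse redundant hits, so that a heavily sequenced phage family does not count many times over.

6. Draw one sequence logo for the upstream flanks and another for the downstream flanks.

For a type I-E system, expect a short motif directly against the 5′ end of the protospacer. Count how many different spacers support it, because many hits from a single spacer are weak evidence. If few spacers find targets, enlarge the collection before you relax the filter.

Report the motif as a predicted PAM until you have tested interference. A suitable assay compares transformation by plasmids carrying the same protospacer beside either the candidate motif or an altered one.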